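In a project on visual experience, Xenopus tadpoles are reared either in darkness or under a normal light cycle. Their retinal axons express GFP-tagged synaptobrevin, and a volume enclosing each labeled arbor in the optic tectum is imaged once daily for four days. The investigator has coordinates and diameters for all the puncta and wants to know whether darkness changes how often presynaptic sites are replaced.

The telling detail is that the label marks vesicle clusters in immature axons, which can move, split and merge in minutes, while the images are a day apart.

**1. How could this mislead the comparison?**

Linking coordinates across days turns a displaced cluster into one elimination and one formation. If darkness changes mobility, it will seem to change replacement. Discarding small clusters offers no guarantee, because large ones can also travel.

**2. What can the four images support?**

They support a comparison of net accumulation. Count the same volume with identical settings, exclude sessions whose punctum intensity has shifted, and calculate 100 × (D₂ − D₁)/D₁, with D as count/volume. Inspect each tadpole's trajectory before comparing groups. Balanced replacement remains invisible to this measure.

**3. What further recording is needed?**

Film both groups at each age, taking one stack per 30 seconds for up to 30 minutes. Measure the moving fraction over a fixed window by size class, and count splits and merges separately. Mobility figures from mouse cortex are limited and may not transfer, so these films must establish whether tadpole clusters leave the matching radius.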